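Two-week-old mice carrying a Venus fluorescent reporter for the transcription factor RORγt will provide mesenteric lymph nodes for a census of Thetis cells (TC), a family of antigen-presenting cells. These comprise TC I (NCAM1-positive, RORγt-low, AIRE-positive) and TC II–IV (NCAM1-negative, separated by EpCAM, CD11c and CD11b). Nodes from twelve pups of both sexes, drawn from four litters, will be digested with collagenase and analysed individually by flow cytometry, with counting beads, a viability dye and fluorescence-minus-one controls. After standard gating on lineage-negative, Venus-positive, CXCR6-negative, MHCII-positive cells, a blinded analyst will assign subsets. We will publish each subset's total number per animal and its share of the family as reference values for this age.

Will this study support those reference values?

Counting beads correct for the fraction of a suspension that is acquired, but not for cells left in the tissue. Collagenase digestion is the accepted way to release antigen-presenting cells, however, and small nodes from pups dissociate readily, so the counts can fairly stand as yields under a stated protocol. Sampling is also reasonable. Littermates are not fully independent, but twelve pups from four litters will give a usable mean and an indication of spread.

The order of gating matters more. Every cell must be called Venus-positive before its subset is considered, yet TC I is defined partly by low RORγt. Venus brightness follows expression of that gene, so TC I should sit closest to the threshold, where a weak signal overlaps with autofluorescence. Its dimmer members risk being discarded while the brighter TC II–IV are retained. Fluorescence-minus-one controls show where background ends, but cannot show how many real cells lie within it, and the blinded analyst sees only cells that have already passed the gate.

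Such a loss would affect every published share. As an illustration, if TC I made up 400 of 1,000 cells and half were missed, its share would fall from 40 to 25 per cent, while the others together would rise from 60 to 75 per cent. The error would recur in every pup, so close agreement between animals would not expose it.

The study should support counts for TC II–IV, but the TC I count and all the shares are at substantial risk of bias. Some undercounting seems likely, although its size is unknown. TC I should therefore be gated from lineage-negative, CXCR6-negative, MHCII-positive cells by NCAM1 without first requiring Venus, with intracellular AIRE staining in a parallel aliquot to confirm the identity of the dim and negative cells. The reference values should then include those confirmed cells and state what fraction fell below the Venus gate.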